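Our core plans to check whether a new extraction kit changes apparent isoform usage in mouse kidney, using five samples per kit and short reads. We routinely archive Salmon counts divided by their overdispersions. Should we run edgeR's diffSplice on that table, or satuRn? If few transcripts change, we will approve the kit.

Best answer: You are treating silence as a pass, using data already adjusted for a certain kind of model. A test that is insensitive, or badly matched to the adjustment, can stay silent despite real differences.

At five replicates satuRn often finds very little, so a biased kit could pass. Division can also make its top candidates less trustworthy, conceivably by changing the proportions that it fits.

Choose diffSplice in edgeR 4.6 or later, following glmQLFit. It is usually far more sensitive at this size and keeps false discoveries in check. Your table suits edgeR, limma and DEXSeq, but won't repair DRIMSeq, and for satuRn you should retrieve the undivided estimates. Not every lab sees this pattern, so before approving anything, run both programs on a similarly sized dataset with confirmed switches and see which recovers them.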